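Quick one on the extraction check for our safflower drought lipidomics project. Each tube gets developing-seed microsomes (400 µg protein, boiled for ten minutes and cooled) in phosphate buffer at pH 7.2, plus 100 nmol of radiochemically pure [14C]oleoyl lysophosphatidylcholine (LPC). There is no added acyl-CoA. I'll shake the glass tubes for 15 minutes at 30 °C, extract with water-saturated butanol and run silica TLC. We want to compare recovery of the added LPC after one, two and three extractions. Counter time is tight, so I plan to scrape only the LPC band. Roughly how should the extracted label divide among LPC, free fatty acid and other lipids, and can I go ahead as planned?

The microsomes are there as a matrix, but we should think about what comes with them. Fresh safflower membranes carry acyltransferases, lipases and their own lipids. Leaving out acyl-CoA wouldn't be enough to protect LPC in a live preparation, because it could be hydrolysed, or one LPC could donate its acyl chain to another to make phosphatidylcholine. Ours have been boiled for ten minutes, though, which should disable those routes, and any endogenous acyl donors will do little without an enzyme.

We can also ask whether the buffer and shaking do any chemistry themselves. At pH 7.2 and 30 °C, ester hydrolysis over 15 minutes is negligible. The acyl chain can migrate between glycerol positions, but both isomers are still LPC and fall within the zone we would normally scrape. Oleate has just one double bond, so brief aeration should oxidise very little.

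Denatured protein and glass can both hold on to lysolipid. With 100 nmol present, wall losses should be small, and trapping in the protein is part of the recovery we want to measure. Butanol can serve as a substrate for phospholipase D or lipases, but again that needs active enzyme. It also carries over some water and salt, which routine drying and redissolving before TLC should handle.

Would counting the other bands change our answer? They would distinguish conversion from incomplete extraction, but we expect little conversion, and every tube has the same incubation. Endogenous LPC is unlabelled and adds no counts, so the LPC band directly measures what each extra extraction gains us.

We can be fairly confident that about 95% or more of the extracted label will remain LPC, with at most a percent or two each in free fatty acid and other lipids. Let's go ahead as planned and scrape only the LPC band.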